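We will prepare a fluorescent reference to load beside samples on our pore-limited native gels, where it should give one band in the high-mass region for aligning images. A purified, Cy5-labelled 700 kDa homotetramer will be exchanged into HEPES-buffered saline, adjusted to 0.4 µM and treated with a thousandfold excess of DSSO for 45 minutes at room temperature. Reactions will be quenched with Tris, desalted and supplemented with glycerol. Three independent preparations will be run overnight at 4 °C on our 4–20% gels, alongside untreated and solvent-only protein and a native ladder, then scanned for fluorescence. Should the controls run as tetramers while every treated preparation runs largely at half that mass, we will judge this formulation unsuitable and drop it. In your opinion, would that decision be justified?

A crosslinker that yields a smaller apparent species seems odd, so I want to consider what else DSSO does. At roughly 0.4 mM, it will acylate many lysines without bridging them. Each modification removes a positive charge, and hydrolysis of the free end adds a negative one. That could weaken subunit interfaces, letting the tetramer fall into dimers before links form between its halves. A half-mass band is therefore chemically plausible.

Could an intact tetramer simply run faster? Added negative charge and compaction can both increase mobility. An overnight run towards the pore limit greatly reduces the influence of charge, although shape still matters and the ladder gives only an apparent mass. I would hesitate to claim dissociation from this gel alone. Your decision does not depend on that claim, however, because the reference is meant to occupy a particular position on these very gels.

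I also wonder about the other ingredients. The solvent could destabilize the protein, but the solvent-only control tests that. Cy5, dilution and prolonged cold could affect assembly, but the untreated protein shares them and would have remained tetrameric. HEPES does not compete appreciably for the reagent. Tris, desalting and glycerol are ordinarily mild, and if they did disturb the modified protein, that would still be a failure of this formulation. DSSO is designed to cleave in a mass spectrometer and should survive cold electrophoresis. Fluorescence might misrepresent the proportions of the species slightly, but fluorescence is exactly what you will use to align images.

In my opinion, dropping the formulation on that result would be justified, and I would go ahead as planned. I am confident of this, because three preparations would have missed the intended band under the actual conditions of use while the controls behaved properly. The risk of discarding a suitable reference is small, and your conclusion concerns only this recipe, leaving other doses and crosslinkers open.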